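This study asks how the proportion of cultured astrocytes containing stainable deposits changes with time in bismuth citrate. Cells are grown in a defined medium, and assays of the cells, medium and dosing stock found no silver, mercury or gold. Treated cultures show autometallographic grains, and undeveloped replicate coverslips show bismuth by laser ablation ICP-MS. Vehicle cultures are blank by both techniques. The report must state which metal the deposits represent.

We will attribute the deposits to bismuth. Agreement between a stain and an elemental map leaves grain identity open when exposure is unknown, as in human autopsy tissue, because the mapped element may be unreactive while traces of another seed the grains. A silver-removal control is then needed before naming silver. Here, bismuth is the only candidate supplied, and the vehicle cultures exclude background staining. We will therefore omit cyanide pretreatment, count grain-bearing cells on coded coverslips, and report their percentage at each time, treating independent cultures as the replicates.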